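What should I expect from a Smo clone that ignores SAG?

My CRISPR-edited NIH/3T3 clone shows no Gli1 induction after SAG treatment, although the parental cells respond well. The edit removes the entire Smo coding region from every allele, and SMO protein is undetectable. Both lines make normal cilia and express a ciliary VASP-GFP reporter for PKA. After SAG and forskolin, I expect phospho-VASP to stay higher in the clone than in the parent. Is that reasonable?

Yes, expect it to stay high. Predicting this stain from Gli1 becomes risky when cells contain an altered SMO protein that has lost one function but kept another. W622A/R632A/R633A, for instance, cannot drive transcription yet still lowers ciliary phospho-VASP, whereas A635S, intended to convert the pseudosubstrate into a substrate, weakens that lowering. Such mutants need a separate prediction for each assay.

Your clone has no Smo coding region and makes no SMO, so there is no leftover activity for SAG to stimulate. Treat it as an ordinary null.

Incubate both lines with 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes. Adjust the forskolin if the response is not intermediate, and make sure H89 blocks it. Outline cilia using GFP, subtract local background in both channels, and compare the phospho-VASP to GFP ratio across biological replicates.

Experience with this assay is mixed across labs, so confirm that SAG actually lowers the ratio in your parental cells. You can then read the clone's higher signal as loss of SMO-dependent suppression.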